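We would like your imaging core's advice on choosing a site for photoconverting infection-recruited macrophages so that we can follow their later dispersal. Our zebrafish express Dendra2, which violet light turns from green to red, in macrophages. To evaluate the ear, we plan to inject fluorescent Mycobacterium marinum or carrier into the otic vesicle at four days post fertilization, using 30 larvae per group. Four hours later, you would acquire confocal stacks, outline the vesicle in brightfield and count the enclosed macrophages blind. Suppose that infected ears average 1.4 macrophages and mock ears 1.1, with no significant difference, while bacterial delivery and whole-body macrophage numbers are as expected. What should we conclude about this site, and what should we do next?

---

At face value, an excess of 0.3 macrophages per ear makes this a poor site, since hardly any cell we converted could be called infection-recruited. Let's see what else could produce those numbers. Failed injections and a shortage of macrophages are excluded by your checks. More larvae might make the difference significant, but would not make it useful.

The mock is also a puncture wound, so could injury be masking the response to bacteria? It may account for the occasional cell, but with only about one in either group, there is no large wound response inside the ear. Four hours could be early, although macrophages commonly reach local infections in larvae within a few hours, so I would not start there.

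Then there is the outline itself. What we trace in brightfield is a fluid-filled sac bounded by a tight epithelium. The wall that keeps the inoculum in place is also a barrier to incoming cells, while inflammatory signals can spread from that wall and from the puncture. Macrophages could therefore travel to the infected ear and collect against its outer surface, and our rule would exclude every one. Blinding would not reveal that, and whole-body numbers would stay normal because the cells have merely moved. Macrophages can enter this vesicle, so accumulation outside is only a possibility, but nothing you have measured tests it.

It matters because photoconversion does not require a cell to be in the lumen. A cluster beside the ear would be accessible to the violet beam and could be followed just as well, although its members need not have touched bacteria.

So I am confident only that few macrophages are inside at four hours, and I would not reject the site yet. Let's recount the existing stacks, still blind, in a fixed shell extending perhaps 50 µm beyond the vesicle, reimaging only if they are cropped too tightly. If infected ears clearly exceed mocks there, that region becomes our conversion target. Otherwise, we move to another site.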